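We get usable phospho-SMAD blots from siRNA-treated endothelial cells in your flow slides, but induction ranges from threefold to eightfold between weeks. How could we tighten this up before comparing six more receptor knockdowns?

I'd look first at the static baseline. Its phospho-SMAD band is faint, so small changes swing the ratio: a baseline moving from 10 to 25 against a flow signal of 80 gives nearly your whole range. Rerun saved lysates from high and low weeks on one gel. If the spread disappears, it was detection. Otherwise, you'll see whether the static or sheared samples are moving.

For drifting static samples, suspect serum, which supplies BMP9 and related ligands. Reserve one lot and fix any starvation, for example four hours in 0.2 to 0.5% FBS. Give static slides the same medium change at the same time, since fresh serum itself activates SMADs. Keep the donor lot, seeding density and time after transfection constant, within a narrow passage range.

If the sheared samples vary, check the actual flow rate, equilibrate medium and tubing overnight to limit bubbles, and lyse at a fixed time, typically 30 to 45 minutes for acute SMAD1/5. For detection, use unsaturated, preferably fluorescent signals normalized to total SMAD, with a pooled sheared lysate on every gel.

If you're asking which receptors a vessel needs, make unstarved cells in 20% serum your main condition, even if induction is smaller, and add a 24-hour point. Scarce ligand can make a co-receptor look essential: in HUVECs, Endoglin knockdown blunts acute phospho-SMAD1/5 in low serum but not in 20%, where it raises the signal by 24 hours. Your receptors may differ, so keep low serum as a comparison.

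Some weekly variation will remain, so include control siRNA in every run and compare each knockdown's sheared signal with that day's control, reporting static values alongside. Spread three or four repeats per receptor across weeks, confirm each knockdown, and analyze log values with run as a blocking factor.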